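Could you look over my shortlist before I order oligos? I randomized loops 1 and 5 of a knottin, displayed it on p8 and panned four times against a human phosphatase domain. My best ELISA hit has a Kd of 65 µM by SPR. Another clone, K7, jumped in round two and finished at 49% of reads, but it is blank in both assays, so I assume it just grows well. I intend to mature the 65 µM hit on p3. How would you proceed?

Mature K7 alongside that hit, recording it as a provisional parent with unconfirmed binding. When your best Kd is 65 µM, a somewhat weaker binder can escape both assays yet enrich through avidity. It may also have more room to improve.

Titrate K7 phage to find a usable signal, then compete with your confirmed peptide. Inhibition suggests a shared site, while no inhibition leaves other sites possible. Next, substitute NNK at each non-cysteine position individually, pool the variants, pan twice and compare frequencies before and after. Preferences in loops you never varied suggest additional contacts. Run a target-free selection too, and abandon K7 if recovery and preferences are the same. That check matters because the evidence for such rescues is thin.

Fully randomize each untouched loop in its own library, holding loops 1 and 5 fixed. Do this on p8, since moving to p3 now could lose weak binders. Then transfer about ten improved clones to p3, continue maturing those above twice ELISA background, and confirm several folded synthetic descendants by SPR.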